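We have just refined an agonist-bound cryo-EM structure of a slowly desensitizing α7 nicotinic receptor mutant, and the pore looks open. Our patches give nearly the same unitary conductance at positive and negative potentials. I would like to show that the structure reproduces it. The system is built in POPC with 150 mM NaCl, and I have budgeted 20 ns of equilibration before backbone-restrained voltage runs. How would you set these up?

A quick calculation could match your outward conductance while giving severalfold too little inward current, inventing rectification. Even with an open pore, the extracellular fenestrations that supply ions may be constricted, and restraints would preserve that.

Your main extra expense should be four 1 µs runs at zero voltage with a free backbone, since relaxation can take hundreds of nanoseconds. Lead in with 5 ns at 5 kcal/mol/Å², 20 ns of gradual release and 25 ns unrestrained. Keep agonist bound using 0.25 kcal/mol/Å² distance restraints.

When domain RMSDs, pore water and passage radii stop drifting, nominate at least two hydrated snapshots with ordinary fenestration sizes. Do this before measuring any current. Restrain those backbones where they are, at 5 kcal/mol/Å², alongside your refined model as a control.

For each, run 0, ±100 and ±250 mV (E = V/box height), with at least three 150 ns repeats. Convert net charge to current and report both slopes and their ratio against your patches. The approach is only lightly tested, and outward conductance may come out high.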